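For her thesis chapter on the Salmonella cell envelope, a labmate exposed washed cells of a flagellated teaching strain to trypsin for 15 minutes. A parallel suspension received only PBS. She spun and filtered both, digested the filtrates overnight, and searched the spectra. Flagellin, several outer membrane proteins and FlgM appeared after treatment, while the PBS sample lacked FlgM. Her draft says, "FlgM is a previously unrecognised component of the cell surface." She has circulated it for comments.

Replace that sentence with "The secreted regulator FlgM showed protease-dependent recovery." The draft assumes that a secreted protein would have turned up equally in the PBS sample. With washed cells and a short incubation, however, soluble exported proteins can be detectable only when trypsin is present. Her observation is compatible with FlgM having no surface anchor at all.

The main revision is to rebuild the results table. She should assign every identification to a surface-anchored, secreted or cytoplasmic category from prior knowledge, and only then compare treatments. Any other secreted protein confined to the treated sample deserves the same wording as FlgM.

She should then verify the procedure. For repeats, mid-log cells with 2 µg/mL trypsin for 15 minutes at 37°C are a sensible starting point, followed by cell removal and about 20 hours of fresh trypsin in both filtrates. She was right to digest the control. Doing so largely excludes incomplete digestion, but leaves any earlier difference in release or filtration untouched.

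Lysis comes next. She should tabulate ribosomal proteins and elongation factor Tu for each preparation and ask whether FlgM follows them. A mismatch would weigh against broken cells as the source without rescuing the surface claim.

Her discussion should leave the mechanism open, as the available evidence is thin. Damaged flagella may export more, trypsin may detach cell-associated protein, or peptides may pass through handling better than whole proteins. To explore these possibilities, she could blot pellets and supernatants, include inactivated enzyme, and measure recovery of intact protein added to a control before the spin.

Finally, she should treat absences cautiously throughout the chapter. An undetected protein may still be secreted at a low level, and a flagellin domain without peptides may be exposed but resistant to cleavage. Her identifications support a direction of difference, but they give no fold change or evidence of new synthesis.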